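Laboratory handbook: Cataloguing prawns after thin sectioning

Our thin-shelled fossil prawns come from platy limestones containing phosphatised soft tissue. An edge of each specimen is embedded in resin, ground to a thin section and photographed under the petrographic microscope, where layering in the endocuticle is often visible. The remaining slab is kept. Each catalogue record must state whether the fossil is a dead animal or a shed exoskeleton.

Make this decision from the whole slab. Prawn moults can retain even their fine inner laminae, so layering does not support "probable carcass", whichever microscope reveals it.

1. Confirm that comparable fossils from the same beds routinely contain muscle. This matters most, because an empty body is informative only where flesh would normally survive. Otherwise, rely on disarticulation and burial context, and leave more records unassigned.

2. Inspect the entire body for muscle in visible light and at 365 nm. Ultraviolet brings out nearly transparent remains, but both muscle and cuticle luminesce, so brightness identifies neither.

3. Verify apparent emptiness with emission spectra. Measure several spots of about one square millimetre through a 410 nm long-pass filter, and divide each spectrum by its maximum so that shapes can be compared. Use known muscle and cuticle from the same deposit as references. Muscle may add a broad band at about 500–700 nm, but this need not hold at every site. A moult should match cuticle at all spots.

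4. Record which parts have separated. Loss of the carapace from an articulated sternum, limbs and pleon suggests moulting, whereas decay usually loosens the carapace and then detaches the whole cephalothorax. Require signs of quiet water and rapid covering by sediment or microbial mats, since exposed corpses also lose carapaces.

5. Write "carcass" if muscle is present. Write "moult" if a well-exposed body lacks the expected muscle, with greatest confidence when the carapace is selectively missing. Mark everything else "indeterminate". List the evidence so that others can review the decision.

6. Test any proposed cuticle marker against specimens of that species sorted by the steps above. Evidence on lamination is sparse, and how often it misleads is unknown. Cuticle glow, reflectance and wrinkling are not dependable substitutes. Thickness comparisons require flat sections at one body position in many individuals of similar size.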